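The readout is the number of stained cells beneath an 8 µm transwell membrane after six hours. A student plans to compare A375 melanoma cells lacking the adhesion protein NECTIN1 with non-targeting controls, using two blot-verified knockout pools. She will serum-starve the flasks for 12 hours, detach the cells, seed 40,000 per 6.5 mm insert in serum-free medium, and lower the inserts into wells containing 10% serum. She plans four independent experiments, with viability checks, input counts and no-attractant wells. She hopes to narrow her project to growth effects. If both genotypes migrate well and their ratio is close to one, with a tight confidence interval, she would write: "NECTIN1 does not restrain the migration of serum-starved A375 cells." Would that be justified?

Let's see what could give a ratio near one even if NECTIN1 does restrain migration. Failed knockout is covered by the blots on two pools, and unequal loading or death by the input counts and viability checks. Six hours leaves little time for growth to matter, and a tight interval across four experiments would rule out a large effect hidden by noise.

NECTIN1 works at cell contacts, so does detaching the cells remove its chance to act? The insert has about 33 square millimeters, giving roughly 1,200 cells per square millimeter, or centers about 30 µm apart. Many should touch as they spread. That takes care of distance, but leaves the question of time. Whatever junctions developed over twelve hours in the flask are pulled apart at harvest, and she allows no interval for repair before offering serum. A control cell that reaches a pore before it is fastened to its neighbors may gain nothing from having NECTIN1. That would push the ratio toward one in every repeat, so precision offers no protection.

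Logic shows that this bias is possible, without showing how large it is. Its size had to be measured, and the data so far are limited: in A375 cells, starting the gradient straight after seeding can speed the controls enough to erase essentially the whole difference from knockouts. Blots, viability and input counts would all look fine meanwhile.

Her conclusion would therefore go too far, since she would have tested only freshly dissociated cells. The remedy is mostly a change of order. Plate 40,000 per insert, starve them there for 12 hours with no serum in either chamber, and start the six hours by moving each insert gently over 10% serum. At that moment, fix spares to confirm junctional α-catenin in the controls and to count any crossing during settling. She should decide whether to concentrate on growth from that version of the experiment.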